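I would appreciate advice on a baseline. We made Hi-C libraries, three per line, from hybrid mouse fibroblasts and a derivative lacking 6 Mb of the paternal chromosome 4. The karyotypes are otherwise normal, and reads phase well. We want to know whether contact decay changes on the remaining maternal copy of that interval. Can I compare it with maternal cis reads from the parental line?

Phase both lines identically and downsample the interval's maternal cis counts to equal coverage. That baseline would mislead where homologs pair somatically, as in flies, because losing a partner may let the remaining fibre refold. Your cells are mouse fibroblasts, whose homologs normally lie apart, so your comparison is sound and needs no pairing simulation. Balance the maps alike, take the median contact at each separation, and fit log contact against log distance over the linear range. Judge the slope difference against replicate variation and intact regions elsewhere.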